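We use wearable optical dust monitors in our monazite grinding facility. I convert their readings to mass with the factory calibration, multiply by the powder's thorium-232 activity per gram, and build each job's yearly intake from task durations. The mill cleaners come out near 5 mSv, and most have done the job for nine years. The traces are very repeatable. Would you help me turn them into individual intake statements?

Repeatable traces can share a large bias. Optical monitors respond poorly to coarse particles, airborne dust may differ from bulk powder, and task averages hide personal habits. The cleaners need a measurement that bypasses all of this.

Arrange several 24-hour urine collections each for thorium ICP-MS, after checking that the expected excretion clears both the detection limit and dietary levels in unexposed staff. Calculate:

Intake in Bq/day = (measured excretion − background) / excretion predicted for 1 Bq/day.

Take the prediction from current ICRP models, using each cleaner's service, measured particle size, nose breathing and Type S absorption. Vary those assumptions, and add lung counting if sensitive enough, because it depends much less on dissolution rate.

Meanwhile, calibrate the monitors against thorium collected by a sampler validated for your dust. Check whether cleaners differ consistently, and whether their exertion warrants 1.7 m³/h instead of 1.2.

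Compare air and body estimates over matching years, and investigate lasting differences before issuing statements. No established multiplier exists for your instrument.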